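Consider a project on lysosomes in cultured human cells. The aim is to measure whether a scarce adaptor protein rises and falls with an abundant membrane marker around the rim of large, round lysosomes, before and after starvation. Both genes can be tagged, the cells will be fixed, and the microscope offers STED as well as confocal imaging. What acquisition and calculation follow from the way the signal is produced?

Pearson's r is cov(M, P) / √[var(M) × var(P)], for marker profile M and partner profile P. Both profiles come from counted photons. Independent noise enlarges the denominator while leaving the expected numerator unchanged. Noise matters more in a faint profile, so losing adaptor can resemble losing colocalisation.

STED in both channels may therefore be a poor bargain. In the yeast *Hansenula polymorpha*, scarce Atg30 is locatable by STED but weak and sparse, even with the HaloTag that clearly outlines Pex3.

Start with a Halo-tagged marker, silicon rhodamine and STED, while simultaneously recording adaptor-GFP confocally. Fit a circle to each rim and sample both channels, with the GFP band twice as wide. Smooth by moving average and report r per lysosome with adaptor intensity.

Is this sure to work? You can rely on the arithmetic, and in that yeast the arrangement is workable at confocal resolution. Its transfer to human lysosomes isn't established, nor is greater accuracy than dual STED. It is worth trying here, so make the GFP fusion first and examine its signal in your dimmest condition.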